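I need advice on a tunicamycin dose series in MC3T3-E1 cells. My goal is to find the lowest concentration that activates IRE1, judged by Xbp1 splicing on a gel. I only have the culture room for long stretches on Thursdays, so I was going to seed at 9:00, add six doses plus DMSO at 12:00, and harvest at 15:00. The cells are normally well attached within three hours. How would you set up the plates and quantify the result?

MC3T3-E1 cells splice Xbp1 substantially just from being passaged, most strongly around six hours after plating, and they are back at baseline by 24 hours. Your 15:00 harvest would catch that maximum. Low doses could disappear into the background, making the threshold look too high, and DMSO wells would expose the problem without curing it. Trypsin-free detachment will not help, as the splicing goes with cell spreading.

Book a short slot on Wednesday morning and seed then, at least 24 hours before dosing. Allow for roughly one doubling a day so that the wells stay subconfluent. Use the same plastic and plating time throughout, and note both.

On Thursday, harvest all doses together with DMSO wells and a positive control given 2 mM DTT for 6 hours. Amplify across the 26-nucleotide intron, divide spliced intensity by total intensity, and report the DMSO fraction with your fold changes. It should match a subconfluent plate left alone since Tuesday. If it is higher, seed earlier. Avoid a shorter wait, because recovery between 9 and 24 hours is unmapped.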